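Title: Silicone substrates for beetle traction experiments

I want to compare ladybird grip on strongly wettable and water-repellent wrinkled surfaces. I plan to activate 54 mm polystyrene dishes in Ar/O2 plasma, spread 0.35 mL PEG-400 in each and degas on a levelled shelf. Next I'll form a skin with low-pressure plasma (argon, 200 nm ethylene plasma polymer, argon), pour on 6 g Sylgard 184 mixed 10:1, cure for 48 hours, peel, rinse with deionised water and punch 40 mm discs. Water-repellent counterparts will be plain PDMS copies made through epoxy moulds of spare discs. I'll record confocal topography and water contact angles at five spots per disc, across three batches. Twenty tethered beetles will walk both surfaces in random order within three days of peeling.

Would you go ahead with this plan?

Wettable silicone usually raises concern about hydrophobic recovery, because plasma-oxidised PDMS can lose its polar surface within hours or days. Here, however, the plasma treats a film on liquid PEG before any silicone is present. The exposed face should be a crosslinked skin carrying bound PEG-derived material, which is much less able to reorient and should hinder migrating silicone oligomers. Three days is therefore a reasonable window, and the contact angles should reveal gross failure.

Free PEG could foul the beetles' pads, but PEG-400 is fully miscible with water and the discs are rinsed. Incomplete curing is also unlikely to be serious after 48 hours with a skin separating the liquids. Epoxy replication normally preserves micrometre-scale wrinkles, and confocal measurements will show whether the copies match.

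All of this requires an intact skin, so what supports it during casting? Spreading 0.35 mL over 23 cm² leaves it floating on about 150 µm of liquid. Whether that is too deep cannot be worked out from the recipe. The limited experimental evidence on this process indicates that layers above roughly 50 µm give incomplete skins and water-repellent silicone, whereas 20–30 µm gives strong wetting, possibly because the wrinkles rest on the floor. The beetles would probably have no wettability contrast to respond to.

I would flood each activated, weighed dish with PEG and drain it tilted face down under vacuum for about an hour, until 50–75 mg remains, before applying the plasma. Take one drained dish through casting, peeling and rinsing before making the batches. A matte, closed skin and angles of about 0–20° at all five spots mean that transfer works and production can start. A clear or locally cloudy skin and angles near 115° suggest that the layer is still too deep, so drain longer before altering any plasma settings.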